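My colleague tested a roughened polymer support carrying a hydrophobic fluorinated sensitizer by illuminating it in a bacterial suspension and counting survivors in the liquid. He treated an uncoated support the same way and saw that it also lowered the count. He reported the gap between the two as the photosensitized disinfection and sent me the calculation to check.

That quick subtraction could understate the killing. Such coatings can nearly eliminate cell loss to rough polymer, so he may have removed a background his coated support never had. He should run both supports lit and dark, in matched triplicates, and calculate log10(initial count / final count). The estimate is the coated lit-minus-dark difference less the uncoated lit-minus-dark difference. If coated dark loss is negligible and the uncoated runs agree, essentially the entire reduction counts. Evidence for this behaviour is limited, so his own coated dark run must decide.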